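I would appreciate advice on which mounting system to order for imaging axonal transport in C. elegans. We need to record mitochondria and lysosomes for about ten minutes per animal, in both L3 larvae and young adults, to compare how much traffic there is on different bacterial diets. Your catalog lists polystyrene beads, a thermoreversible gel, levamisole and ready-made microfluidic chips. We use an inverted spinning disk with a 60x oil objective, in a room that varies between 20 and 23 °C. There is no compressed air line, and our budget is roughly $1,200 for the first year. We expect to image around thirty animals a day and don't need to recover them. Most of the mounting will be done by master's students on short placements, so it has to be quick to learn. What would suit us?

I'd order the 0.1 µm polystyrene beads, plus a small bottle of levamisole as a backup. Beads on stiff agarose pads hold worms for ten minutes without drugs or special equipment, and students can usually learn the method in a day or two. With agarose, slides and #1.5 coverslips, this should fit comfortably within your budget.

A good starting procedure is:

1. Melt 10% agarose in M9 and keep it hot. Press pads between slides with tape spacers, and store them in a humid box for that session.
2. Let the worms crawl briefly on an unseeded plate, since carried-over bacteria weaken the grip.
3. Put about 0.5 µL of bead suspension on a pad and add three worms of the same stage. Adults would hold the coverslip off the L3s.
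4. Lower the coverslip without sliding it, and secure the corners with wax or VALAP for the inverted stage.
5. Finish imaging within about 40 minutes of mounting. Thirty animals will take ten slides and five hours of recording, so mount each slide just before it is needed.

If animals wriggle, use less liquid first. L3s are harder to hold and may need 0.5 to 1 mM levamisole in the drop. At 3 mM it can roughly double the fraction of mitochondria moving in touch neurons while lowering their anterograde speed, so use the same dose and exposure in every group you compare, and never pool treated and untreated animals. Lower doses and lysosomes may behave differently, so check against beads alone before adopting it. If adults rupture, try softer pads of 5 to 7.5%.

The gel is less suitable because it softens on cooling, and your room may be close to its setting temperature. Chips are most useful for long or repeated imaging, but often need a pressure source and different sizes for each stage. Levamisole alone, at around 3 to 5 mM on 3% pads, is the easiest fallback if students struggle with stiff agarose, but confirm any diet effect without the drug.

Your three-degree temperature swing could change transport enough to mimic a diet effect, so log the temperature at the stage and have each student image all diets, coded and in mixed order, every day.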